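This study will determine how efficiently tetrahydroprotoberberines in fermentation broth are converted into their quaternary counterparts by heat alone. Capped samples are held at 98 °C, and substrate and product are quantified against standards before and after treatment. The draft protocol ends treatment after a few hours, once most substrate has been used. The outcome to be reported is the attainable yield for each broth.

The draft ties stopping to substrate, which disappears long before product finishes forming. Much of the apparent loss probably consists of slowly oxidizing intermediates, and 36 hours can give roughly fourfold more product than four.

We will instead sample replicates with equal headspace at 0, 4, 12, 24, 36 and 48 hours, ending only when product stops rising beyond replicate error across widely spaced samples. Each broth's molar yield will be calculated as (plateau product − initial product)/initial substrate, since it may lie anywhere from about a third to 80%.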